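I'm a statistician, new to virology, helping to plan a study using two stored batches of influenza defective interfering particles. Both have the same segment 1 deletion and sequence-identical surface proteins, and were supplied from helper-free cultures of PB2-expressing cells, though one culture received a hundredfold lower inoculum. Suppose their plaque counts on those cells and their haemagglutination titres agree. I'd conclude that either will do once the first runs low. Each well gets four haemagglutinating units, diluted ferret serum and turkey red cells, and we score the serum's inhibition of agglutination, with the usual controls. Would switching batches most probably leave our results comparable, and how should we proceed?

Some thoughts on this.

The hundredfold difference in inoculum is the natural place to start, because inoculum size can change the proportion of defective particles in an influenza stock. Here, though, the cells supply the missing PB2, so the deleted virus multiplies by itself, and there is no helper virus whose share could shift. A hundredfold gap can be made up in one or two extra rounds of growth. Further defective genomes might accumulate differently, but matching plaque counts and haemagglutination titres argue against a large difference in the ratio of infectious to total particles.

Would a hidden difference in the genomes matter anyway? It might if you were measuring interference or immune stimulation. Your assay only asks whether antibody stops particles from bridging red cells, and nothing replicates during it. Four haemagglutinating units means four times the amount that just agglutinates the cells, so you are standardising on the relevant surface activity, whatever the particles contain.

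The surface could change through adaptation in culture, altering antibody recognition or allowing neuraminidase to bind red cells, but identical protein sequences rule that out as a difference between batches. The same kind of producer cell should also give similar sugars on those proteins. Differences in particle shape, clumping or storage could slightly change how much antigen makes up a unit, but I would expect that to fall within the assay's ordinary repeatability of about one twofold dilution.

So yes, switching will most probably leave your results comparable, and I would go ahead as usual. Titrate the new batch with the turkey cells in use that day, confirm four units by back titration, and keep the same reference serum across the change. Record the batch in your data, but I see no need for a separate equivalence study.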